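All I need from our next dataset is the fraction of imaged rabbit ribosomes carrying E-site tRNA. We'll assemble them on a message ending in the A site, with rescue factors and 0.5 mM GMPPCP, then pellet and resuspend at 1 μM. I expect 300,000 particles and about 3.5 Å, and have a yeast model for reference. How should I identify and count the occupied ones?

Too few particles is the common obstacle, but 300,000 is ample for this. Your preparation does combine a vacated RNA channel with a concentrated nucleotide, which may linger at the entry latch after dilution and be mistaken for part of a factor seen there in yeast.

That error, however, requires the answer to rest on a feature small enough to be one nucleotide. Yours rests on an L-shaped molecule of about 25 kDa at a different site. GMPPCP may well be in the latch, but at 0.5 kDa it cannot pass for a tRNA.

Use ordinary focused classification. Refine all the good particles together, put a soft mask around the E site, and classify without realignment. Identify the occupied classes by docking a tRNA, and divide their particle count by the total.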